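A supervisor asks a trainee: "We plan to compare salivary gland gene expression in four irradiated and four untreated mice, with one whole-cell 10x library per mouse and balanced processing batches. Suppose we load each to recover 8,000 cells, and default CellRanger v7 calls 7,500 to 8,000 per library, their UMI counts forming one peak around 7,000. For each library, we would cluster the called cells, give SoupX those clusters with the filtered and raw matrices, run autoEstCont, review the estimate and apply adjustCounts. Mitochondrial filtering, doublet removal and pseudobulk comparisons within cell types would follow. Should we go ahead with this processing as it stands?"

We start at dissociation, where broken acinar cells release abundant secretory transcripts into the suspension. That RNA enters droplets with and without cells. Irradiation could change both its amount and its composition, creating apparent expression differences in unrelated cell types, so correcting each library separately makes sense.

Next we ask whether CellRanger has put the droplets on the right side of its cutoff. If many droplets holding only ambient RNA were called as cells, we would expect excess calls or a second population at low counts. We have 7,500 to 8,000 calls against a target of 8,000, with one peak around 7,000 UMIs, so neither sign is present. Some RNA-poor cells, such as neutrophils, could be missed, but that limits which types we can compare and gives us little reason to override the calls.

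SoupX then takes its background profile from low-count droplets, which we retain by supplying the raw matrix. To estimate contamination, autoEstCont needs markers expressed in some clusters and absent from others. A uniform cell population would make that difficult, but whole gland contains acinar, ductal, stromal and immune cells. One UMI peak tells us only that their totals overlap. An implausible estimate would also face our planned review before any counts were subtracted.

Damaged cells and doublets are still present at this point. We expect roughly 6% doublets with standard chemistry, unlikely to overturn an estimate drawn from many markers and clusters, and both groups are filtered before comparison. Finally, summing within each cell type and mouse gives us four independent replicates per condition, with balanced batches keeping processing separate from irradiation.

Nothing in these numbers points to a material risk from the cell calls or the order of correction. We should go ahead with the processing as it stands.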